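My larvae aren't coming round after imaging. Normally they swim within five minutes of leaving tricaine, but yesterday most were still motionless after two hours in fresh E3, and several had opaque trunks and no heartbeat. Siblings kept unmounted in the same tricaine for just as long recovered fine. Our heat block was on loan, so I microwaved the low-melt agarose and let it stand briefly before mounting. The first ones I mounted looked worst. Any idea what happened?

The agarose was almost certainly too hot. Opaque trunks suggest heat-damaged muscle, the first larvae got the hottest gel, and your unmounted siblings clear the tricaine. For next time:

1. Hold small aliquots of melted 1% low-melt agarose in a beaker of 37°C water for at least ten minutes.
2. Measure the agarose itself, and let it cool to about 30 to 32°C just before adding larvae.
3. Mount two spare larvae first, check their circulation, then free them and confirm they swim.

If those also struggle, make fresh agarose in E3, since microwaving can concentrate it, and check that the bottle really is low-melt. Euthanise yesterday's injured larvae and discard that session's images, as even normal-looking survivors were probably heat shocked.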